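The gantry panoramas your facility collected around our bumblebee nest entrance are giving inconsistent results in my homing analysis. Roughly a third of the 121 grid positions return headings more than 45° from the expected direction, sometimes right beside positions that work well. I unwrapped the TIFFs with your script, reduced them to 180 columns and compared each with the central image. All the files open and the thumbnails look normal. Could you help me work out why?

The likeliest cause is a false minimum winning the image comparison. Nearby objects shift a lot between positions, so two rotations can match almost equally well and the winner can flip between neighbours. I can't confirm that without seeing the curves.

Plot image difference against rotation for five bad positions and their good neighbours, and map the signed errors across the grid. If there are two similar dips, one correctly placed, mask any visible gantry and the nearest ground. If there is bright sky, try setting it to zero in every image, keeping the other intensities, since its contrast can let nearby silhouettes dominate the match. Then try blurring to about 5° resolution, keeping that only if errors fall.

If errors follow capture order or brightness, suspect changing light or exposure. Normalise each image to zero mean and unit variance, or compare skylines alone.

A single clean dip at the wrong angle suggests an orientation or indexing problem. Check that a distant landmark stays at about the same column, that filenames match coordinates (text sorting puts 10 before 2), and that errors are wrapped to ±180°. Shifting the central image by 20 columns should return 40°.

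Also check what you mean by expected direction. Rotational matching recovers the direction the reference camera faced, which generally isn't the direction home. For homing, align the images and follow the downhill slope of their differences from the central one.

If the remaining failures lie towards the edges or beside objects, they probably mark the real limit of one snapshot. Try several nest-facing references around the entrance.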